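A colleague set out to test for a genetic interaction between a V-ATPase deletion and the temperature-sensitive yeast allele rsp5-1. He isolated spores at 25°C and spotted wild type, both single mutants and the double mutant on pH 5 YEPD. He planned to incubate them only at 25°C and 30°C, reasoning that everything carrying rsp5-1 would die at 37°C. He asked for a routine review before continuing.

The plan omits the temperature at which the interaction should show. On YEPD buffered to pH 5, rsp5-1 is suppressed and grows at 37°C, as does glc7-12. Adding a vma deletion makes growth there very poor. He should therefore put all four strains on one pH 5 plate at 37°C and ask whether the double mutant's relative fitness falls below the product of the single mutants' values. Because support for this suppression comes from one laboratory, he should also confirm that his rsp5-1 strain fails on unbuffered YEPD in the same incubator.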